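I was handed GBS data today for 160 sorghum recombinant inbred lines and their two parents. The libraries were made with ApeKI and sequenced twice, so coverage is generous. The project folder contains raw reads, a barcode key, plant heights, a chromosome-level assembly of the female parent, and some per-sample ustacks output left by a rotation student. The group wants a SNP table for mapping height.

Deep GBS libraries and ustacks files make me think about how loci get merged. When a reference has to be built from the reads, cstacks can lose much of what samples share without reporting it, especially at high depth. In that case I would recluster the pooled, sample-labelled consensuses using ustacks at `-m 1`, filter on presence, and collapse tags at least 98% identical so that alleles could not become separate targets.

But I have an assembly of one parent. Genomic coordinates will tell me which reads belong together across lines. No catalog needs merging, so that loss cannot occur, and I have no tag reference to deduplicate. Standard reference-based calling is right, and I can leave the student's files aside.

My plan is as follows.

1. I will demultiplex both runs, trim adapters and poor ends, and check read totals for each line.
2. I will index the assembly and align with Bowtie 2, setting read groups so that both runs of a line carry the same sample name.
3. I will sort, merge and index the alignments, inspect mapping rates, and exclude ambiguous placements. I will skip coordinate-based duplicate removal, since independent GBS fragments start at the same cut sites.
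4. I will call variants jointly with GATK and mask genotypes below about eight reads, so that residual heterozygotes can be recognised.
5. I will keep biallelic SNPs that distinguish the parents and are scored in most lines.
6. I will look for roughly equal parental allele frequencies and low heterozygosity. Sites that are heterozygous in many lines probably reflect paralogs, while lines with many nonparental alleles need an identity check.

Then I can send the group the filtered table, ordered by chromosome position.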